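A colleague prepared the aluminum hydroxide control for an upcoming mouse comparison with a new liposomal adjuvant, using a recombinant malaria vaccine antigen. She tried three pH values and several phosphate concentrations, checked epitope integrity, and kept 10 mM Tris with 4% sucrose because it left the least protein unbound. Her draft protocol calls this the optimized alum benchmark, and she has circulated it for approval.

The benchmark is not yet optimized, because salt was never tested. At such low ionic strength, alum can bind antigen well yet immunize weakly, exaggerating the liposomes' advantage. She should add NaCl to 140 mM in the finished mixture and recheck epitopes and adsorption, accepting 70–80% binding. She should then choose by mouse antibody responses at fixed aluminum, with three antigen doses across a hundredfold range. Evidence for this effect is limited, so keeping her original buffer would test it. With room for only one alum arm, she should use the salted version.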